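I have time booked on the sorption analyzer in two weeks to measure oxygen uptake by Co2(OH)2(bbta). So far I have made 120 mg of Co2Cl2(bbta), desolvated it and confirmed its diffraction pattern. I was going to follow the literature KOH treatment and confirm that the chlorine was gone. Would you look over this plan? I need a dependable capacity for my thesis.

Switch to a large excess of weak base. KOH can leave significant Co(OH)2, which lowers uptake per gram and escapes a chlorine test.

Cover your powder with 120 mL of 1 M aqueous ammonia for 24 hours at room temperature. Filter, and do this twice more with fresh solution. Wash in water for three days, changing it daily, rinse with methanol, and activate under vacuum at 160 °C for 12 hours.

Not every lab sees the same outcome, so check for Co(OH)2 by diffraction and confirm the CHN composition before your booking.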